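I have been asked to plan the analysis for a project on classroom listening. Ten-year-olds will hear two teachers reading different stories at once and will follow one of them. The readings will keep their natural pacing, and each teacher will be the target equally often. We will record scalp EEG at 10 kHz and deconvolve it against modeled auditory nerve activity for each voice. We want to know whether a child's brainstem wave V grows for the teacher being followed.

My first concern is the moments when a teacher stops reading. In normal-hearing adults hearing resynthesized audiobooks, even half-second pauses evoke cortical responses that depend on attention. Deconvolution smears these into a slow shift across zero lag, which could pass for a change in wave V. With children and natural pacing, I need to check for the same thing.

I'll average the unmasked EEG around pauses of different lengths to see which ones evoke responses, and set my threshold from that. I can't assume that short gaps are harmless. Then I'll find the qualifying silences in each teacher's separate track and zero the EEG wherever either has one, leaving the timing intact. That single masked recording will supply both response functions.

Equal turns for the teachers won't be enough, because one narrator's stories can give unequal responses even during passive listening. Every passage must be heard once attended and once ignored, in counterbalanced order.

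If the baselines still separate at long negative lags, I'll first try extending the mask over the response to resumed speech. I'll compare wave V once they agree.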